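A microbiologist would assume that dilution in buffered saline is harmless. Yet Candida mutants unable to make the protective sugar trehalose die in it, probably from osmotic shock, so colony counts underestimate how many cells were alive.

In cotton, the bacteria used to deliver reporter genes also activate wound genes. Strains giving stronger signals provoke more of this, though their ranking is unexplained. Both methods alter their subjects, by different routes.

**Exercise**

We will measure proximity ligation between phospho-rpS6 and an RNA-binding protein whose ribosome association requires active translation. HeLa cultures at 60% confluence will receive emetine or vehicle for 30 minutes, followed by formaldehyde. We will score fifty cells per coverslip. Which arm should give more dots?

**Solution**

One arm meets a powerful reagent while alive, and live cells can change before measurement begins. Emetine corresponds to the saline or bacteria, and dots to colonies or reporter activity.

Expect more dots with vehicle. That direction is likely, though not certain for this protein and exposure, so trusting the emetine arm could understate the association. Although emetine locks ribosomes on mRNA, their partners can leave. It also induces eIF2α phosphorylation, indicating initiation arrest, and probably changes the state being sampled. Cycloheximide at 200 µg/ml for an hour behaves similarly.

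For preservation, use cycloheximide at 100 µg/ml for 15 minutes at 37 °C, then fix promptly. Confirm that dots stay near the vehicle count and that eIF2α phosphorylation does not rise.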